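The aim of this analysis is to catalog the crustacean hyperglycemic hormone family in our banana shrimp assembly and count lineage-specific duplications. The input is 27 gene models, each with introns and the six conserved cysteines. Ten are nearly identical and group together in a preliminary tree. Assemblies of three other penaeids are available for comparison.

Before counting those ten as paralogs, we will define the repeat surrounding them, because an endogenous nimavirus can contribute one convincing hormone gene per insertion. We will extend shared flanks into a full consensus, search it for viral polymerase and structural genes, and map it to all four assemblies. Nonoverlapping matched length divided by consensus length will give element copy number. About ten viral copies in our shrimp would suggest that they explain the clade. Genes individually confirmed within the virus will be reported separately and omitted from host duplication counts.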